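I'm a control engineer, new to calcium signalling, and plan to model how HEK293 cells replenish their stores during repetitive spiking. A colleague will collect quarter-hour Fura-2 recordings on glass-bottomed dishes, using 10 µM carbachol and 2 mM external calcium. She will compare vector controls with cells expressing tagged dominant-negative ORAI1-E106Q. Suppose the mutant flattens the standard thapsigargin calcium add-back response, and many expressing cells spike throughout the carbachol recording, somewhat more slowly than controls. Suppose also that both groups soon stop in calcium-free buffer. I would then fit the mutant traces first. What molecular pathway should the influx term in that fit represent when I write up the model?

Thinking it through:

What does the calcium-free result tell me? Both groups need outside calcium to keep spiking. It doesn't identify the channel. The flat add-back response tempts me to exclude ORAI and name another pathway. But do the two assays demand similar fluxes?

I doubt it. Thapsigargin empties the stores and drives store-operated entry near its maximum. During spiking, much of the released calcium is pumped back into the stores. Influx only replaces what leaves the cell, and it has tens of seconds or more per cycle to do so. A small fraction of maximal entry could be enough.

Could that fraction look flat with Fura-2? Yes. The dye reports concentration, which reflects influx minus removal. Suppose control add-back raises calcium by 500 nanomolar. A few percent of that is only 10 to 25 nanomolar, easily lost in the background. With the store pumps working, the same trickle can be collected between spikes.

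Would the mutant leave a trickle? It works by joining native ORAI subunits and poisoning their channels. Expression varies between cells, so some intact channels can remain. Slower spiking is what I would expect if refilling takes longer.

What else could carry the flux? The arachidonate-regulated channel also contains ORAI1, so this mutant should inhibit it too. TRPC channels are possible, but nothing here points specifically to them. Could the cells just recycle calcium without influx? Their prompt stop in calcium-free buffer argues against that.

I would have the term represent residual store-operated entry through STIM-gated native ORAI channels. I think this is the likeliest reading, though these data don't prove it. Use the same store-dependent form in both groups, with a smaller, nonzero gain for the mutant. Before writing up, ask your colleague to add 1 micromolar gadolinium to spiking mutant cells. That blocks ORAI channels, and I expect the spikes to run down.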